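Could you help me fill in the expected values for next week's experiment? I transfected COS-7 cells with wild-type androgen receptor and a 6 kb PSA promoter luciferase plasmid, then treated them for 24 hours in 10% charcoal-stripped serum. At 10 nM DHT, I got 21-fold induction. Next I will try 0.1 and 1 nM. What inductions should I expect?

Pencil in about 1-fold, meaning no induction, at 0.1 nM and only 1- to 2-fold at 1 nM.

DHT binds tightly, so it is tempting to assume a subnanomolar EC50 and scale down from your result. That can overestimate low-dose induction tenfold or more. The promoter strongly shapes the curve, and in COS-7 cells nearly the whole PSA response can appear above 1 nM. Laboratories have had mixed results on this, so test the prediction on your plate.

Run vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM DHT. The middle doses should catch the rise, and the highest will test for a plateau. Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is concentration, with the slope n free.

In parallel, transfect a reporter with two hormone response elements and a TATA box, which should respond well at 1 nM. If it does, and PSA still responds at 10 nM, flat low-dose PSA wells probably reflect the promoter.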